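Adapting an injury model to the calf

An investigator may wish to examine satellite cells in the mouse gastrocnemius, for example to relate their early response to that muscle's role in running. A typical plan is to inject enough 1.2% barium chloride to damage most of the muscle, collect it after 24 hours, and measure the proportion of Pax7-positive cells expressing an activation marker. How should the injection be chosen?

It is tempting to choose the injection that gives the fullest damage and good regeneration. Neither criterion shows how many satellite cells are available on the first day. In the tibialis anterior of young adult mice, 50 µL of 1.2% barium chloride leaves far fewer detectable at 18 hours than 10 µL, and 10 µL itself leaves only about half. Similar proliferation by day four masks this difference.

Those findings belong to the tibialis anterior. The gastrocnemius is larger, so neither the size of the loss nor the best volume can simply be carried over. A preliminary comparison is needed.

1. Prepare three groups: the usual injection, a smaller injection at the same concentration, and uninjured controls. Keep mouse age and operator the same.
2. Collect at the intended endpoint, here 24 hours. A later collection could hide the loss.
3. Cut sections at several levels, outline damaged and spared regions, and estimate how much of each muscle is injured.
4. Divide the number of Pax7-positive cells in damaged regions by the number of fibres in those regions. Score spared tissue separately. This restriction is essential, because undamaged patches would give the smaller injection an unfair advantage.
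5. If the larger injection leaves fewer cells per fibre, select the smaller, provided it injures enough muscle. Where coverage falls short, try improving needle placement before raising the volume.
6. If the counts match, select the more uniform injury. Compare both with uninjured muscle as well, since equal counts may mean equal depletion.

The comparison detects loss without identifying its cause. Fluid volume and barium dose change together, and a missing Pax7 signal does not prove that a cell has died.

Carry the selected injection into the main experiment, retain the uninjured controls, and report absolute counts alongside the percentage of remaining cells that are activated.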